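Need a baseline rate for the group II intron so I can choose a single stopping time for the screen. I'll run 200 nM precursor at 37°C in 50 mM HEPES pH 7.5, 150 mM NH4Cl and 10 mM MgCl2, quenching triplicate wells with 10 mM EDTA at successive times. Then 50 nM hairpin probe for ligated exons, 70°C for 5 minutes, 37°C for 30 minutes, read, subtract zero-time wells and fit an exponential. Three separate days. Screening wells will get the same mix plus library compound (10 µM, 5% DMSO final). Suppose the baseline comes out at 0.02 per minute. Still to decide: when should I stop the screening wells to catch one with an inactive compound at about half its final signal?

Let's start with the curve. For an exponential rise, the half-time is 0.693 divided by the rate, so 0.02 per minute gives about 35 minutes. An inactive compound leaves that unchanged unless something else about the screening well matters.

The obvious difference is the 5% DMSO, which the baseline lacks. DMSO can weaken base pairing and shift tertiary folding, but at this level it typically lowers duplex melting temperatures by only a few degrees, and we have 10 mM magnesium supporting the fold. A modest rate change is more likely than a large one. If the rate moved by 25% either way, a well stopped at 35 minutes would reach about 41% or 58% of its final signal, which is still a good screening point. We would need something near a twofold change, giving about 30% or 75%, to want a different time.

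We should also compare the 50 nM probe with the 200 nM precursor. If much of the RNA splices, the probe could fill before the reaction finishes, and 0.02 per minute would be an apparent rate for the signal. That matters if we quote it as a chemical rate constant. However, you want half the final signal, and the screen uses the same RNA and probe concentrations. Provided the exponential follows the measured points reasonably well, its midpoint is the one we need.

So we stop the screening wells at about 35 minutes, expecting an inactive compound to give roughly half the final signal after zero-time subtraction. Use 5% DMSO in the uninhibited control wells on each plate, so that any small solvent effect is shared by the compounds and their reference.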